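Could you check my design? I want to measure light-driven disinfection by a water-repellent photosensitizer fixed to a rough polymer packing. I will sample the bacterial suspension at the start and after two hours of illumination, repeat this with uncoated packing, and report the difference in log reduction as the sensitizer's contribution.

Add dark runs of both packings, and do all four conditions in triplicate for the full two hours. Bare roughened acrylic removes about half of suspended E. coli without light, probably by adhesion, but with a ZnF16Pc coating that loss almost vanishes. Your subtraction would there discard about 0.3 log of real effect. Your materials need their own comparison. Take any extra loss in lit over dark uncoated packing as light's own effect, and exclude it. If the two dark losses differ, use the coated one as your baseline and report the uncoated one separately.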